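Dear colleague,

Whenever a preparation step loses material of a particular kind, what remains gives a distorted picture of the original. Consider a retina dissected to lie flat on a slide. Trimming takes away the edge, where cells are sparse, so even flawless counting overestimates the average density. Nobody meant to select for density, but the scissors selected by position, and the two go together.

That brings me to your plan.

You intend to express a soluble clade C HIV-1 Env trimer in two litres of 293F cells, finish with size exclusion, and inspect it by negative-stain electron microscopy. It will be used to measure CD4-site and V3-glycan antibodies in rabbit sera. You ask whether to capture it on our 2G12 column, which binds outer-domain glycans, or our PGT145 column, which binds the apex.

Either column keeps some molecules and lets others go, and any property that accompanies capture gets sorted too. Your scissors are the antibody, your trimmed edge is the flow-through, and your cell density is binding elsewhere on the trimer. You could end up blaming the sera for signals that the antigen made weak. Unlike a ragged retina, though, a skewed preparation can look perfect under the microscope.

An antibody column can shift binding far from its own footprint, probably because it selects molecules with particular glycans throughout. In one clade C trimer, PGT145 selection gives less CD4-site and V3-glycan binding than 2G12 or PGT151 selection. Yours may differ, so favour the less selective 2G12, but run a pilot. Split one harvest between both columns, apply identical size exclusion, and compare VRC01 and PGT121 binding by surface plasmon resonance at matched capture levels. Commit the two litres to the column that preserves both epitopes.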